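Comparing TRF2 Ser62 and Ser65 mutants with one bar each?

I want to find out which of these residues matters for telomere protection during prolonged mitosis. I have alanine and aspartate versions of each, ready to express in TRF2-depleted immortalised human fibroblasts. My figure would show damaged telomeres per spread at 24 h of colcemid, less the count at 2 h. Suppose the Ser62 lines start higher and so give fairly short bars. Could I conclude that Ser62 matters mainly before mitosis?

You could not. In this system, both Ser62 substitutions protect telomeres in interphase, and both nevertheless allow metaphase foci after 2 h of colcemid. Reading the high starting count as inherited damage would give them a general interphase defect they do not have. It would also shorten their bars by removing any mitotic damage already there.

Your subtraction assumes that 2 h is too soon for mitotic loss of protection, which ordinarily appears to need roughly four hours of arrest. For Ser65 single mutants and the wild-type rescue in these fibroblasts, early spreads do agree qualitatively with interphase nuclei. Ser62 mutations probably shorten the lag, though they may instead expose telomeres in late G2 or whenever a cell enters mitosis. In each case, the early spread misrepresents most of interphase.

Here is how to run it.

1. Split each line three ways. Leave one culture untreated for interphase nuclei, and make spreads from the others after 2 h and 24 h of 100 ng/mL colcemid. The untreated culture is the essential addition.
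2. Do the same for a wild-type rescue and for depleted cells given no TRF2. The latter establish that your staining picks up unprotected telomeres in nuclei.
3. Carry undepleted cells along as well. Overexpressed wild type suppresses the normal increase at 24 h, so you need them to see it.
4. Score sites where γH2AX and telomere signals coincide.
5. Ask whether each mutant exceeds the wild-type rescue in nuclei, and then whether it does in 2 h spreads. Keep those comparisons apart, because the preparations do not resolve telomeres equally.
6. If only the spreads show an excess, stop treating that mutant's 2 h value as interphase damage, and describe it as loss of protection at metaphase.

Replace the single bars with three panels showing interphase, 2 h and 24 h, and draw your conclusion about interphase from the first.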